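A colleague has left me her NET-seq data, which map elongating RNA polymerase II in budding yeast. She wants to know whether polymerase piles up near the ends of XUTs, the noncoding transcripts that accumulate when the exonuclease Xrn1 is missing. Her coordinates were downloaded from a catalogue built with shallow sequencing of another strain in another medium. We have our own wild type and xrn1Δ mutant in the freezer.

I could average over her coordinates this afternoon, but being a XUT means responding to Xrn1 loss, and nobody has checked that in our cells. A minority of unresponsive entries with strong pauses could put a peak into the overall curve. Establishing membership comes first.

1. I will collect replicated, strand-specific RNA-seq from both strains in her medium, express coverage per ten million mapped reads, and average the replicates.

2. At every nucleotide I will calculate (xrn1Δ + 1)/(wild type + 1), confirming entries that stay about twofold up or higher.

3. If time permits, I will call transcripts afresh from that ratio with a hidden Markov model favouring long runs. I will remove snRNAs, snoRNAs, rRNAs and genotype artefacts, then merge same-strand fragments, starting with a 450 bp gap and checking it by RT-PCR. I will discard calls below 100 nucleotides or in the bottom third of nonzero mutant coverage. A catalogue match needs overlap of at least 25% of either length.

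4. I will compare coverage and fold change between confirmed and unconfirmed entries. Plentiful reads without accumulation argue against membership, whereas sparse reads leave it open. Neither proves stability, since other nucleases exist.

5. I will plot NET-seq separately for all, confirmed and unconfirmed entries in unscaled 500 bp windows around both ends, alongside mRNAs and stable noncoding RNAs. This is the decisive figure, so I will redraw it at nearby cutoffs.

6. My answer will come from the confirmed curve. A peak concentrated in unconfirmed entries cannot be credited to XUTs. One that persists still needs checking against neighbouring genes and library bias.

Finally, I will compare our boundaries with independently mapped ends and try a second strain if I can. Ragged ends smear peaks, so a flat curve would mean only that there is no well-defined pile-up.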